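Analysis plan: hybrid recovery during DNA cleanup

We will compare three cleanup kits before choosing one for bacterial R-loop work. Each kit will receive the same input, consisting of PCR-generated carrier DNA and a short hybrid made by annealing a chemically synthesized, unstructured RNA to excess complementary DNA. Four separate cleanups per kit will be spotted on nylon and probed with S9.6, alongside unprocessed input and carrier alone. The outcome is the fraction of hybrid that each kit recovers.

Recovery will be estimated directly from background-corrected spot intensity.

Direct reading is unreliable for DNA extracted from cells, where double-stranded RNA can outlast RNase A and bind S9.6. Such extracts require RNase III throughout, with only the RNase H-sensitive portion scored as hybrid. Here the sole RNA is one unstructured synthetic strand with no RNA partner. The mixture has no source of double-stranded RNA, so no nuclease treatments are planned.

Each membrane will carry a twofold dilution series of the input, with carrier held constant. Eluates will be adjusted to a common volume, and equal fractions will be spotted in duplicate. We will subtract the carrier-only signal, average the duplicates, and convert intensity to hybrid amount using the input curve. Saturated samples will be diluted and spotted again.

Percent recovery will equal 100 × hybrid in the whole eluate / hybrid applied to the kit. We will show all four values and their mean for each kit. Because blotting is semiquantitative, small differences will not determine our choice.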